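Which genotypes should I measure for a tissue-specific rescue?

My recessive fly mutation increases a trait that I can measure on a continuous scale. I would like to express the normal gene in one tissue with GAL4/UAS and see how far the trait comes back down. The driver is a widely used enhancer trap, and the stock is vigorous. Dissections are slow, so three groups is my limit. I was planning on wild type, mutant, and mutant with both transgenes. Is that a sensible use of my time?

Change the middle group to mutants carrying the driver. An enhancer trap can disrupt its host gene, and losing one copy may matter in your mutant even though the stock thrives. If the driver worsens the trait, real rescue can leave your flies looking just like plain mutants. If it suppresses the trait, you may see rescue where there is none. Look up its insertion site and whether it is homozygous lethal, and treat a hit in a relevant gene as a second mutation.

Measure wild type (W), homozygous mutants with one driver copy (D), and homozygous mutants with one driver copy plus one UAS copy (R). Keep the driver chromosome and any reporter identical in D and R. Report the difference in means, D − R, with its confidence interval. The fraction rescued is (D − R)/(D − W), although partial rescue may include correction of harm the driver added.

When time allows, add plain mutants to measure the driver's effect and UAS-only mutants to check for leak. Confirm with an independent driver whose expression pattern you have checked.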